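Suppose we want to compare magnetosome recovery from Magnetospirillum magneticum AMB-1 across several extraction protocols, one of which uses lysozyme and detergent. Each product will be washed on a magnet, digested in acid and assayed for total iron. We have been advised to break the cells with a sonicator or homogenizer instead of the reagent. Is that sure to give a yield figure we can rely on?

Without mechanical disruption, enzymatic lysis of about 90% leaves whole cells that persist through ten magnetic washes and a 60% sucrose cushion, and the product contains more iron. Does mechanical lysis avoid the carryover seen by electron microscopy? Yes. Both points are established for frozen, stationary-phase M. gryphiswaldense MSR-1 at bench scale, with one enzymatic reagent. AMB-1 lies outside that range, and a few clean images cannot prove that cells are absent, so pair the advice with a count.

The reason follows from what the assay receives. Acid dissolves iron wherever it sits, so the measured total is

T = R + L,

where R is released iron and L is iron inside remaining cells. Only R is yield. If N cells remain and the starting culture held q iron per cell, L is at most about Nq. Thus R lies between T − Nq and T. A preparation that leads another by a gap D is safely ahead when its Nq is small beside D.

1. Save some starting culture, and divide its cellular iron by its cell number to obtain q.
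2. Suspend cells at 10% (w/v) in 50 mM HEPES, 5 mM EDTA, pH 7.4, at 4°C.
3. Homogenize once at 10 kpsi, or use a 20 kHz probe for 20 minutes at 70% amplitude, 1 second on and 1 second off.
4. Wash and disperse each product. Obtain N by phase contrast alongside DNA staining, since damaged cells may lose DNA.
5. Verify the count with a known number of added cells.
6. Measure T, and compare Nq with D on the same sample basis.

Because Nq is a ceiling, a large value shows only that cells could explain the gap. Do not subtract it or adjust by percent lysis. If it covers much of D, or clumps could conceal cells, re-extract mechanically. Otherwise, rank by T as measured.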